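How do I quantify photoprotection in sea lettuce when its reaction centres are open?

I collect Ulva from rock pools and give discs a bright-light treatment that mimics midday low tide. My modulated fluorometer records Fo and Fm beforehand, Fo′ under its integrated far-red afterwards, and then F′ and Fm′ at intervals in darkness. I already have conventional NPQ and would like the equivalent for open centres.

Start by replacing the alga with an inert fluorescent sheet and switching the far-red on and off at your usual settings. Integrated far-red can drive the measuring beam slightly harder. Quenching lowers minimum fluorescence only a little, so an uncorrected comparison with Fo may lose much of the effect. If the sheet's signal rises, rule out an additive offset with a non-fluorescent blank, then divide each far-red reading by the on/off ratio.

Next, remove the photosystem I signal from every value. About 30% of Fo is a starting point for leaves, but it is uncertain for Ulva, so measure it or try a broad range. The quantity you want is (Fo/Fo′ − 1) × Fm/Fo.

For a second estimate, fit a line for each disc with Fm/Fm′ − 1 on the horizontal axis and Fm/F′ − 1 on the vertical. Its slope is the open-to-closed NPQ ratio, obtained from readings too close together for appreciable relaxation. Include only points with centres almost fully and equally reopened. Expect an intercept near Fm/Fo − 1, and consider state transitions or photoinhibition if it is far off.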